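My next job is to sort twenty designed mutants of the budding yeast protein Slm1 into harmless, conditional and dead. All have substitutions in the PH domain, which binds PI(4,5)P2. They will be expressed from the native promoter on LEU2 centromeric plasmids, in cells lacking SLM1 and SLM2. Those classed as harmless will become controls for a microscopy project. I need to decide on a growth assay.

Calling a mutant harmless is a claim about a whole span of conditions, and it is tempting to test only the gentlest and the most severe. But living things adjust as conditions worsen. Where the adjustment happens to prop up the faulty part, the most severe setting may conceal a failure that shows at a moderate one.

I would be using heat to challenge a domain whose ligand becomes more plentiful with heat. That may explain why some PH-domain alleles of another protein, Boi1, stop growing at 35°C but manage at 37°C. The evidence covers only a few related alleles, so Slm1 may behave differently. Still, the error would run towards overstating function, and I could hand over a defective protein as a control.

I'll therefore put the middle of the range into the first pass. All twenty get spotted at 26, 30, 35 and 37°C, with wild type on every plate, and scored after two days. Since two degrees could change the verdict, I'll measure the shelf temperatures myself. Any strain that fails at 35°C and recovers at 37°C gets repeated and, if the pattern holds, classed as conditional. My table will show each temperature separately, and only mutants that match wild type at all four will go forward as controls.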